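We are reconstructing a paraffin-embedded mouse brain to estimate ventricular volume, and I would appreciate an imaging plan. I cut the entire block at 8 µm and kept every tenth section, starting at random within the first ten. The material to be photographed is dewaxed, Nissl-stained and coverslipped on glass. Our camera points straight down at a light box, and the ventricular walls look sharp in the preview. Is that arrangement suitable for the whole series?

The usual first choice is straight-on photography in transmitted light, and it is right for your material. Special lighting becomes necessary when you photograph the face of a paraffin block, where deeper tissue shows through the wax. There, a polarizer and a lamp slightly off Brewster's angle balance surface selectivity against contrast. Each of your images contains one thin, dewaxed section with only glass beneath it, and the stain supplies the contrast.

Let the light box stabilize, then lock focus, exposure and white balance without saturating the background. Photograph a blank field for shading correction and a scale at slide height. Record the sections in order, noting folds, tears and any gaps in the series.

Outline the ventricles, add their areas, and multiply by the 80 µm sampling interval. For the reconstruction, align neighboring sections and inspect the stack from the side for jumps. Measure areas before any nonlinear warping, and report the result as a volume in processed tissue, since paraffin processing shrinks the brain.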